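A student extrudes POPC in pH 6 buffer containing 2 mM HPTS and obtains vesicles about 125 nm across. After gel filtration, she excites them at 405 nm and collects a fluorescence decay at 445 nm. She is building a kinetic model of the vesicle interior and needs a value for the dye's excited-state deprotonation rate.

Fit the rate from freshly filtered vesicles, starting near 5 ns⁻¹, instead of adopting water's 9 ns⁻¹. The reason follows from where the photons originate.

Suppose dye associates weakly with lipid at concentration L, with association constant K. With lipid in excess, the associated fraction is b = KL/(1 + KL). Inside a vesicle, L is at least tens of millimolar, so b can be substantial despite the roomy lumen. For equal brightness, the initial transfer rate is

k_in = (1 − b)k_bulk + b·k_membrane.

Expect this to be around half of k_bulk. If external dye supplies a fraction x of the signal, then

k_obs = x·k_bulk + (1 − x)k_in.

As x approaches one, the slowdown vanishes, which is why filtration matters most. With x near zero, fit the early trace to exp[−(k_in + 1/τ)t], convolved with the instrument response, using τ ≈ 5.5 ns.

Both the starting value and the binding explanation are provisional, so check anisotropy and vary the loading. Do not use k_in as a surface rate, which requires a tethered probe.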